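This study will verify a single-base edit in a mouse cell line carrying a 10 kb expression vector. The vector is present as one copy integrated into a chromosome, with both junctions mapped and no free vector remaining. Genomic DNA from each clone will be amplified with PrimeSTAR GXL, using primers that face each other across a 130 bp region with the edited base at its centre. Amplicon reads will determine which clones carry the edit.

The analysis will treat the short amplicon as the only expected product.

On circles of about 8–11 kb, this enzyme and primer spacing also give a long product comprising the entire circle plus the overlap. Integrated tandem repeats give a long band too. In both cases, a strand extended past the nearby primer site can meet that site again. Our vector is a single linear copy within a chromosome, so by geometry it offers no such route. The edited base also lies between the primers, where it will be copied from the template.

Processing will have four steps:

1. Check each reaction on a gel for the 130 bp band, alongside a no-template control.
2. Purify and sequence the amplicon.
3. Trim the primer sequences and align the reads to the vector reference.
4. Call the central base for each clone.

The absence of a vector-sized band will not count as a failed reaction, and no comparison with outward primers is needed. Clones will be classified from the ordinary short amplicon.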